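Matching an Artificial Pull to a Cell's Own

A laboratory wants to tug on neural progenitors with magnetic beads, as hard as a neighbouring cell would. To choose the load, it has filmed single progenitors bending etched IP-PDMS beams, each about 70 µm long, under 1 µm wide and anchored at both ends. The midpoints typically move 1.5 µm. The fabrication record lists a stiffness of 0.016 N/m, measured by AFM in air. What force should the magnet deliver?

Multiplying gives 24 nN, but immersion alone can make such beams about six times less stiff, so plan provisionally for 4 nN. Warming and two days in medium change little more.

That factor rests on one design. Before setting the magnet, record AFM curves in liquid, pushing sideways at midspan. Calculate k = k_c/[(S − 1)cos²θ], where k_c is cantilever stiffness, θ its tilt and S the rigid-to-beam slope ratio. Multiply k by 1.5 µm.

Models lacking prestress can fall three to eight times below wet stiffness, so never substitute them or use them to adjust it.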